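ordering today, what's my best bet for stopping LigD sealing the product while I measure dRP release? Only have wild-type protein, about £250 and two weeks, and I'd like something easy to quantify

Order the upstream strand with a 3′ dideoxy end, which leaves LigD no hydroxyl to seal or extend. Dideoxy-C is usually easiest to buy, so put G opposite it. Leave no template base unpaired, since B. subtilis LigD appears to need the gap filled before releasing dRP.

- Pair it with a downstream strand carrying a 5′ phosphate, an extra, unpaired terminal deoxyuridine and 3′ FAM. Small-scale, HPLC-purified oligos should roughly fit your budget, but confirm price and delivery.
- Treat with UDG just before use, stop reactions with fresh 100 mM borohydride and run 20% urea PAGE. Quantify product as a fraction of lane signal, subtracting a no-enzyme control.
- Omit ATP, since adenylylated product can run near the dRP substrate. LigD can purify already adenylylated, so count any such band as product.

Add an unmodified upstream strand to check whether the block changes the rate. With it you can also try EDTA instead of metal, which stops sealing and works if the lyase stays active.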